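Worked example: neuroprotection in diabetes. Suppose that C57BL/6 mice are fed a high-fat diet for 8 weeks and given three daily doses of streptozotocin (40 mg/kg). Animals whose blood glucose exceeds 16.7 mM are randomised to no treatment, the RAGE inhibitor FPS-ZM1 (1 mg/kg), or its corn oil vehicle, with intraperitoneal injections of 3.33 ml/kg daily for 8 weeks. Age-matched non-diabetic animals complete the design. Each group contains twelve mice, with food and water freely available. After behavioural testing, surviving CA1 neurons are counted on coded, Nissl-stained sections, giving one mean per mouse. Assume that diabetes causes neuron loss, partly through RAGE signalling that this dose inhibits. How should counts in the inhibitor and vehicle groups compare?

Your comparison rests on whether anything besides RAGE inhibition separates the two injected groups, and the corn oil is worth sizing up. For a mouse of roughly 30 g, 3.33 ml/kg is 0.1 ml a day, or about 0.8 kcal if it is all absorbed. That is roughly 5 to 8 percent of daily intake, a modest addition for animals already eating a high-fat diet freely. Eight weeks of intraperitoneal oil can also leave deposits and cause local inflammation. However, the inhibitor and vehicle groups get the same oil and handling, so these effects cannot by themselves create a difference between them. To hide protection, the oil would have to cause enough additional hippocampal damage to swamp the RAGE-dependent loss, which is unlikely. Your untreated diabetic group will show whether it shifts weight, glucose or counts appreciably.

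You might also wonder whether the drug could simply weaken the induction of diabetes. Because you randomise after streptozotocin and after confirming hyperglycaemia, the groups should start with comparable disease. Any later improvement in glucose from FPS-ZM1 would bear on whether protection is direct or partly systemic, but it would not reverse the expected difference.

On your assumptions, the FPS-ZM1 group should have higher mean counts of surviving CA1 neurons than the vehicle group. Since only part of the loss depends on RAGE, expect a partial rescue, with inhibitor counts lying between those of vehicle-treated and non-diabetic mice, and vehicle counts close to those of untreated diabetic mice. The size of the gap will depend on how much loss occurs through RAGE during the eight treatment weeks.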